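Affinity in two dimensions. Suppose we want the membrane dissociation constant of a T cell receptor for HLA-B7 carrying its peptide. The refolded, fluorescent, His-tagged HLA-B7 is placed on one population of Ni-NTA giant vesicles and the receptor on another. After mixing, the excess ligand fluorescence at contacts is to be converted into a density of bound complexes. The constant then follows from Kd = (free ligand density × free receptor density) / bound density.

A hasty fit can count ligand bound to ligand as receptor complexes, making Kd too small and the affinity too high. Class I peptide-MHC prepared this way joins vesicles and accumulates between them without any receptor. Weak interactions may cooperate among concentrated, aligned molecules, or a misfolded or aggregated fraction may bridge the membranes.

Begin by imaging HLA-B7 vesicles alone, with a lipid dye, at every loading intended for the fit. Include CD58 alone as a negative control and a mixture of CD2 and CD58 vesicles as a positive one. Calculate

E = I(contact) / [I(free membrane 1) + I(free membrane 2)].

Overlap alone gives E = 1. The ligand self-binds if its E exceeds those of both CD58 alone and the lipid dye.

If it does, mark the receptor vesicles with a distinct dye and measure only their contacts with ligand vesicles. Measure contacts with marked, receptor-free vesicles in the same way. Fit Kd from the ligand-receptor contacts alone, and accept the batch for fitting if their enrichment clearly exceeds the receptor-free value.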